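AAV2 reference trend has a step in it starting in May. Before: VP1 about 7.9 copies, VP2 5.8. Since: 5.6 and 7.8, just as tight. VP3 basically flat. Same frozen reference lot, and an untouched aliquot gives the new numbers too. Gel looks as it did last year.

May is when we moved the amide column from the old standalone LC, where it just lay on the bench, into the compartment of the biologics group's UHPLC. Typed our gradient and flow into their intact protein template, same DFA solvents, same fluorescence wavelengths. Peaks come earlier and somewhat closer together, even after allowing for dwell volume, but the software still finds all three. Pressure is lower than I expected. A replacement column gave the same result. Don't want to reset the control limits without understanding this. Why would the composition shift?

The composition probably hasn't changed. I think the column is now running hot, so VP1 and VP2 overlap and the software credits some VP1 signal to VP2. Their sum has barely moved (13.7 to 13.4), while VP3 and the gel are unchanged.

The column used to run at ambient, whereas intact protein templates often set the compartment to 60 to 80 °C. Heat lowers viscosity and weakens partitioning into the column's water layer, which would explain the lower pressure and earlier, closer peaks. The software can still find three peaks and split them the same wrong way every time, so replicates stay tight.

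Check the temperature recorded in a recent run, then inject the reference at about 25 °C, with any preheater turned down too. The old values should return, and a run at 45 °C should fall in between. Intact mass will confirm identities and show any overlap, at about 82 kDa for VP1 and 66 kDa for VP2. Without MS, collect the two peaks and run them on a gel. If cooling changes nothing, still identify the peaks, then compare the old and new peak tables and integration settings.

I'd fix the method at 25 °C and keep your limits once the reference confirms them. If overlap is confirmed, rerun retained samples measured since May, because reintegration won't reliably recover the split. Where you can't, report VP1 and VP2 together.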